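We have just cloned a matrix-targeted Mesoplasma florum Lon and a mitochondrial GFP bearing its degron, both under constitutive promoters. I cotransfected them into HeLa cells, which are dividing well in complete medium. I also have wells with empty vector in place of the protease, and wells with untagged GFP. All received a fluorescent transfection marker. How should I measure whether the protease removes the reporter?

The usual approach is to compare fluorescence in well-fed, growing cultures, and its weakness appears in ade2 budding yeast. There, degradation is detectable only after adenine becomes scarce, so such cultures can give a false negative. You are using human cells, where reporter loss occurs without adenine withdrawal. Keep your complete medium and make the ordinary comparison.

1. Image all wells at the same time after transfection, with identical settings and no saturated pixels.
2. Select cells by the transfection marker. Selecting by GFP would exclude those with the strongest loss.
3. Subtract background and average the mitochondrial GFP signal per cell.
4. Calculate fractional loss as 1 − (signal with protease / signal with empty vector).
5. Do the same for untagged GFP, with and without protease, and repeat with independent transfections.

Expect partial depletion, roughly a third to a little over half. A drop confined to the tagged reporter supports degron-dependent degradation. If nothing changes, check protease expression and mitochondrial targeting.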